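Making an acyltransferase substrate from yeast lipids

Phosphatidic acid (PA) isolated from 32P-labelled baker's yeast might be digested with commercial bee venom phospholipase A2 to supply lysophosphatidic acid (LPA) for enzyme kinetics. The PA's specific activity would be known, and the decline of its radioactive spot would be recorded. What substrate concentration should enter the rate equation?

Use the recovered LPA's own radioactivity, divided by the PA's decay-corrected specific activity and the solution volume. Lost PA need not all be LPA: a fluorescent, ether-linked PA can also give apparent monoglyceride, which carries no phosphate label.

For yeast PA this remains untested, so incubate unlabelled material with and without enzyme. Separate the extracts by TLC in hexane/diethyl ether/acetic acid (60:40:1) and apply primuline. The smallest consequential amount of monoglyceride standard must be detectable beyond the origin. Review substrate and handling if both extracts show monoglyceride, purify the LPA if only the digest does, and begin the kinetics if neither does.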